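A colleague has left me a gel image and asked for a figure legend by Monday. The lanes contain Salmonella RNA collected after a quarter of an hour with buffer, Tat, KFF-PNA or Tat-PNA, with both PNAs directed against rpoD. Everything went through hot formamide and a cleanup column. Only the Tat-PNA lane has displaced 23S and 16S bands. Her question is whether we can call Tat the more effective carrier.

Patterns like this can arise during extraction, when Tat-PNA-treated cells are lysed in hot formamide. The displacement persists through columns, yet is absent when mild lysozyme lysis precedes the same cleanup. Tat alone and other conjugates can run normally, so her neighboring lanes don't vindicate the prep.

Before writing anything, I'll repeat each intact conjugate treatment, add scrambled counterparts, and halve the cultures for formamide versus lysozyme on matching columns. If scrambled Tat-PNA also moves the bands and lysozyme abolishes the movement, I'll report an artifact, leaving its untested mechanism open.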